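When an inhibitor acts on two processes that affect one readout, both are booked to its intended target. Gadolinium, for example, is used to measure a sodium leak into neurons. Under some conditions it seems also to block an outward current, hiding part of the leak. Physiologists therefore measure at voltages where that second current appears minimal.

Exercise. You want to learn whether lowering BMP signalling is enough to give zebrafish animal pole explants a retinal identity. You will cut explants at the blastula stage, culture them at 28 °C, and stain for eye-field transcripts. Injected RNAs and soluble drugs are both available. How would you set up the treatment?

Solution. Any choice makes an inhibitor stand for a pathway, so look for a related pathway feeding the same outcome. BMP matches the leak, and Activin/Nodal–Smad2 the second current. Here you seek a clean range of doses instead of voltages.

In Xenopus caps, truncated type II BMP receptor can suppress Smad2 before BMP is fully blocked, probably through shared partners. Dual blockade promotes retina there, inflating BMP's apparent role, yet can repress eye-field genes in adherent human embryonic stem cells. Results also vary between labs, so neither the overlap nor its direction can be assumed in fish.

Titrate your inhibitor against both phospho-Smad1/5/8 and phospho-Smad2, first making sure that the latter is measurable in controls. Stop below the dose that lowers it, and try another reagent if no selective dose exists. Finally, compare untreated explants with BMP inhibition, Activin/Nodal inhibition and the two combined.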